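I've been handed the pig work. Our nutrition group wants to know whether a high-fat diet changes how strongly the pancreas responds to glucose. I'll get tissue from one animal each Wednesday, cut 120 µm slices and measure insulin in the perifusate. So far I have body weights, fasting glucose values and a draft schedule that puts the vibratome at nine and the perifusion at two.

That two o'clock slot bothers me. Human slices respond weakly to glucose on the day they're cut, even after routine washout, and do better a day later. If pig tissue behaves similarly, I'd be mixing diet effects with cutting stress. I'll move the assay to Thursday, after about 24 hours of culture.

The wait mustn't make them hypoxic, so I need coated, gas-permeable dishes. Each gets three slices at most in 1 mL of medium with protease inhibitors, kept humidified at 30 °C. Someone must change that medium every 8–12 hours.

Thursday still needs the 60–90 minute shake and 90 minute flush in warm 3 mM glucose buffer. Then I'll run basal, 16.7 mM glucose, basal again and KCl. My index is each fraction over mean basal insulin, and I'll read the raw values too, because leakage drags the ratio down.

The human evidence is slim, and applying it to pigs is my assumption. I'll split neighboring slices from the first animals between Wednesday and Thursday, then fix one schedule for both diets.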